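Labels trusted as exclusive often turn out to be shared with something that the first validation never examined. Totals based on them then run high.

Pharmacologists use the sensor KB1691 to follow the signalling protein Gs. It also responds when the related Gq/11 proteins are activated, so a receptor that drives both seems to drive Gs more strongly than it does. Inhibiting Gq/11 exposes the excess.

Immunologists meet this problem in injured zebrafish tails, where a macrophage reporter also colours some neutrophils. Counting more larvae leaves the overcount intact, whereas a separate neutrophil reporter reveals it. Both measurements need an independent way to tell the contributors apart.

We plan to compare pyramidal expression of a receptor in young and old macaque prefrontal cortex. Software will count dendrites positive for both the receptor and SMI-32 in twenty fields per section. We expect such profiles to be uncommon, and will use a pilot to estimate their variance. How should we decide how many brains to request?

The calculation assumes that SMI-32, like the sensor or reporter, has one source. It also labels large multipolar neurons, probably interneurons, which could contribute every profile. We might then size the study to detect an interneuron change and publish it as pyramidal. Their frequency is unknown, so no correction factor is available.

1. Record pilot profiles as undetermined, avoiding even "putatively pyramidal".
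2. Trace them in confocal stacks, requiring a pyramidal soma and a dominant dendrite toward the pia.
3. Stain adjacent sections for the receptor and the principal-cell marker neurogranin, with the receptor protocol unchanged.
4. Calculate animal numbers from verified cells, and only if both checks support pyramidal expression.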